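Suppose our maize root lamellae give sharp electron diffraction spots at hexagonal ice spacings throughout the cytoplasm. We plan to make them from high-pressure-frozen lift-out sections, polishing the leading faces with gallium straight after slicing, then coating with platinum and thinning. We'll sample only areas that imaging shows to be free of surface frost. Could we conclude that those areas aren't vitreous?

Contaminating frost is the obvious alternative explanation, and your choice of areas excludes it.

Your polishing beam does enter through an uncovered surface, whose roughness probably transfers to the face and then to its coating. That can produce curtains, or stripes of unequal thickness. When smoothness matters, capping the tops before polishing and coating may help, though results vary among labs and need a local check.

To mislead you here, however, curtains would have to imitate a crystal lattice. Unequal thickness changes how much of the beam gets through, but cannot make amorphous water give sharp hexagonal ice reflections. Your lamellae could be heavily striped and the answer would stand.

So yes, those areas would contain crystalline ice. Prepare the sections as planned, with no added cap, record low-dose patterns, and interpret the spots in the normal way.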